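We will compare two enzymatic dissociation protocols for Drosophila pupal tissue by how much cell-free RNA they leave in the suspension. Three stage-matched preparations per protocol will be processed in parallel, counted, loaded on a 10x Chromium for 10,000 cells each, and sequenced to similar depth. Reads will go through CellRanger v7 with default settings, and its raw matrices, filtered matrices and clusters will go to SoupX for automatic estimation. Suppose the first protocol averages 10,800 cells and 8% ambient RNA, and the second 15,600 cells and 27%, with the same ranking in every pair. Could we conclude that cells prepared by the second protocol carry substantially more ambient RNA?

Both suspensions were loaded to recover 10,000 cells. The first returns about that number, while the second returns 56% more. Counting error could explain this, particularly with small pupal cells, but so could barcodes that contain no intact cell.

Dissociation releases free RNA, nuclei and cell fragments, all of which enter droplets. CellRanger calls cells from total counts and from departure from the background profile, so droplets holding debris or abundant free RNA can reach the filtered matrix. Version 7 also counts intronic reads by default, which helps bare nuclei pass. SoupX then accepts these barcodes and their clusters as cells. It estimates contamination from marker genes appearing in clusters that should not express them, and clusters made largely of background can pull that estimate upwards.

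The possible effect is large. If 10,800 real cells each had 8% contamination and the other 4,800 barcodes were about 70% background, the average per barcode would be roughly 27%, with no change in the real cells. SoupX does not take this simple average, and low-count barcodes may influence it much less, but the surplus is too big to assume harmless.

Stage matching, parallel processing and similar depth make developmental and batch effects unlikely explanations. The consistent ranking does not resolve the calling problem, however, because a protocol that reproducibly makes debris would reproducibly be miscalled. More free RNA could itself be causing the extra calls, so the second protocol may well be dirtier, but these numbers do not separate contamination within cells from contamination counted as cells.

The conclusion is therefore premature, with a real risk that 27% overstates what the cells carry. Cells should be called again in all six existing datasets, using barcode-rank curves and cell-type markers to exclude empty and debris droplets, and SoupX rerun on the reclustered cells. The claim is justified if the large gap persists among those cells.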